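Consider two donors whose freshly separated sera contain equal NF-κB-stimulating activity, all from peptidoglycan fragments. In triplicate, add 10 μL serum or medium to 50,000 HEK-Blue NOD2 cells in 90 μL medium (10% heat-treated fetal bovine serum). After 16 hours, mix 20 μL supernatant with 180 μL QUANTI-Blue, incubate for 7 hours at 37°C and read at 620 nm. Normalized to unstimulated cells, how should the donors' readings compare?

The human serum is unheated, so it contains active alkaline phosphatase, which QUANTI-Blue detects alongside the secreted reporter. Each detection well receives the equivalent of 2 μL serum. At a typical 40–130 U/L, that is roughly 0.1–0.3 mU, enough under optimal conditions to convert tens of nanomoles of substrate in seven hours. Even a fraction of that gives appreciable colour, and healthy donors can differ two- to threefold. Normalizing to cells without human serum cannot remove it.

The readings may therefore differ despite equal NOD2 stimulation, with the donor richer in phosphatase reading higher. Carry each serum through identical cell-free wells and subtract its contribution before normalizing, or use a luciferase reporter.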